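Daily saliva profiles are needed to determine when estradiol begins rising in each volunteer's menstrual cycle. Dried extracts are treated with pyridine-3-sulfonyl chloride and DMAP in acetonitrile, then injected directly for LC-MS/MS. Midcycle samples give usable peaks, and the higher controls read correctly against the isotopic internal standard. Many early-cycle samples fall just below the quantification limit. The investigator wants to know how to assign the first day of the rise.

**Likely cause:** Dating the rise requires a measurable baseline, and DMAP may be putting it out of reach. With this reagent it gives less than half the derivative that carbonate buffer would, raising the quantification limit two- to threefold. Controls still pass because the internal standard suffers the same loss.

**Remedy:** Prepare retained aliquots using quinuclidine free base in acetonitrile, which offers buffer-level yield without inorganic salts. Cover the HCl generated, with one further equivalent if the reagent is a hydrochloride. Working first with spiked saliva, optimize base concentration and time from an initial 15 minutes at 60 °C.

**Verification:** The remedy is not widely validated. Process matched spikes with quinuclidine and carbonate, including identical desalting, and check that absolute product areas are about equal. If signal remains weak, infuse preformed derivative after the column while injecting a reaction blank. A dip at its retention time indicates ion suppression. Establish the new limit in saliva, then date the rise.

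**Scope:** Select the base for each reagent. DMAP also sacrifices roughly a third of the product with dansyl chloride, yet works with the aryl fluoride MPDNP-F.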